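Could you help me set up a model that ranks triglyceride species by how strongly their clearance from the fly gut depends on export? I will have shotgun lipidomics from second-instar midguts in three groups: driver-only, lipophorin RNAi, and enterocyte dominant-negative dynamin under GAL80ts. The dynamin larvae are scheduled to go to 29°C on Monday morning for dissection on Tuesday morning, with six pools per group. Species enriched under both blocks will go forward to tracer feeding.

Move the dynamin dissection to Monday afternoon, about 6 hours after the shift, because your ranking depends on catching these guts while they are loaded. Their droplets build up over 3 to 6 hours but are strongly reduced by 24, possibly because uptake eventually fails too. Tuesday's samples could show no enrichment, or even depletion, and you would discard good candidates.

The timing is known only from qualitative imaging, so first stain with Nile red at 0, 3, 6, 9, 12 and 24 hours. Adopt the earliest time that resembles lipophorin knockdown. Stagger the shifts to give all pools equal induction, warm the controls identically, and stain siblings at collection.

Scale your internal standard from total triglyceride in spare guts, and normalise each species to polar lipid. Then fit log abundance against group and rank species by each block's contrast with its matched control. Lipophorin RNAi causes sustained retention and acts for much longer, so compare each species' share of total triglyceride as well as its amount before choosing candidates.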